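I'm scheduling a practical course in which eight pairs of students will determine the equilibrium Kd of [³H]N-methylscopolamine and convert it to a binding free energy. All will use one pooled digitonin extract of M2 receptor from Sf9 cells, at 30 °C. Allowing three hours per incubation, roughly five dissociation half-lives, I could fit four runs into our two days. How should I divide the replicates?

Batch variation would normally govern the division, but pooling the extract removes it.

Your timetable, however, rests on treating ligand release as the slowest event in the tube. A protein can have a second, slower clock, such as a gradual conversion between states. Samples stopped before that has run its course may agree beautifully, because they all share the same bias.

For this receptor preparation the bias is upward. Binding shoots past its final value, topping out at around 20 minutes, and is still too high at three hours. The likely explanation is a slow redistribution toward lower affinity, which remains hidden behind single-exponential dissociation. Four runs would give your students narrow error bars on a number that isn't an equilibrium constant, and so cannot properly be converted to a free energy.

Build the course around one incubation of about 15 hours, with the replicates in parallel. Have each pair prepare its own dilution series and duplicate tubes on the first afternoon, add extract at 18:00, and begin separations at 09:00. Binding holds steady between 9 and 21 hours, so a two-hour queue for columns is harmless, and the lower morning counts should not be taken for progressive spoilage. Rehearse once with your pooled extract at about 1, 10 and 100 nM to confirm that window. Then treat each pair's overnight curve as one technical replicate, and expect the class Kd to be near 10 nM.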